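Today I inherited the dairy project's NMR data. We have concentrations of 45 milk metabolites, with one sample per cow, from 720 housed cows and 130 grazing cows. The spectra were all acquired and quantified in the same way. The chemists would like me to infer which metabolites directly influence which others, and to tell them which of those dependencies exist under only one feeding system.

I should bootstrap both groups at full size for housed-only links, and cut the housed group down only when looking for grazing-only links.

That means three batches of repeated network fits: 720 housed cows drawn with replacement, 130 grazing cows drawn with replacement, and 130 housed cows drawn without replacement. Calling a link's frequencies H720, G130 and H130, my housed-only score is H720 − G130 and my grazing-only score is G130 − H130.

A single graph per group would confuse better detection with different metabolism. Yet using 130 everywhere would wash out real housed-only links, generally a worse bargain than tolerating some weak shared ones. Grazing-only links pay no such price, since their supporting data stay whole, and I expect matching to leave AUROC level or somewhat better.

This reasoning concerns sample counts, so it should carry over to NMR. Still, the support is largely from linear Gaussian simulations, and concentrations are often skewed. I will simulate similarly skewed data at our sizes to check both rankings and choose cutoffs.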